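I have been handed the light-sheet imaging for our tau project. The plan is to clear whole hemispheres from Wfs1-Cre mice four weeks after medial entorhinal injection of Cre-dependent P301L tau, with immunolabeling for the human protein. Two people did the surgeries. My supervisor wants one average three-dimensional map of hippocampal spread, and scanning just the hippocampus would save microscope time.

A quick average could show tau entering CA1 and the dentate together, when individual mice mostly favor one or the other. Sharing a Cre driver does not guarantee that they share a route. At AP −4.85 and ML +3.45 mm, I should expect CA1-selective spread from DV −3.3 mm, but dentate spread with weaker CA1 signal from DV −3.7 mm. Changing the microscope does nothing to that anatomy.

So my scans must include the entorhinal cortex. I will mask the hippocampus, mark each injection's center and ventral limit, and assign placement before unmasking. Dorsal and ventral cases will get separate maps.

For each mouse, I will subtract dentate from CA1 density of tau-positive somata. The usual cutoff is twice the signal of negative neurons in the same image, which I need to validate in cleared tissue. I expect positive differences dorsally and perhaps negative ones ventrally.

Too little is known to draw an exact dividing line. I will request Cre-dependent reporter injections at both depths to see where the axons end in our hands.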